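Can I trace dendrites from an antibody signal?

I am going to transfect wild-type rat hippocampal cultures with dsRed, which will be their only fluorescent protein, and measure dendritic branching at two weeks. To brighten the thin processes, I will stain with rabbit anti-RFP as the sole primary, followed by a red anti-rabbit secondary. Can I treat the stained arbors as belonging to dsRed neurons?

Yes. The false red signal to watch for arises when EGFP and dsRed are immunostained together: with one goat anti-EGFP and rabbit anti-RFP combination, cells carrying only EGFP appear to carry both. Your cultures contain no EGFP, and you are applying no second primary, so the ingredients of that error are absent. You have no need for an EGFP-only control or a different antibody. Set your threshold against untransfected neighbors as you normally would, read the stained neurons as dsRed-expressing, and trace their arbors.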